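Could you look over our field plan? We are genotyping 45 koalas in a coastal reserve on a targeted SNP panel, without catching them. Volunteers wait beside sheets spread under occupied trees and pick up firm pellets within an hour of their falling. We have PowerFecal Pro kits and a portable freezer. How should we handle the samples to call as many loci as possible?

Have volunteers wash each pellet at the tree. Koala cells coat its surface, but freezing it and shaving that layer later can leave over half the loci uncalled, whereas a fresh wash can approach tissue quality.

Prefill wide tubes with 800 µL of CD1 lysis buffer. Add one pellet, cap, and shake enough to wash every side without breaking it. Soaking alone helps little. Remove the pellet, freeze the liquid promptly at −20°C, and transport it frozen. Within a month, put that liquid straight into the kit's first step.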